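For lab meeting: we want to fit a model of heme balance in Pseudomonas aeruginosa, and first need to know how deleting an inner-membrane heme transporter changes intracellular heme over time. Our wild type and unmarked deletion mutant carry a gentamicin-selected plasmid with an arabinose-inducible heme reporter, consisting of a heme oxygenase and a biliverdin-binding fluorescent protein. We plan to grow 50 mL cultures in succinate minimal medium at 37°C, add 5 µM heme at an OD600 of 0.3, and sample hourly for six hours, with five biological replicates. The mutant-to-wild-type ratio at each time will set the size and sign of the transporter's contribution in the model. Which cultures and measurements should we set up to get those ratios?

The obvious plan is to induce both strains and divide their fluorescence per OD. But I need that ratio to track heme, and this reporter consumes heme to make its signal. Fluorescence reflects accumulated biliverdin capture, so it also depends on reporter abundance, oxygen, maturation and dilution by growth.

Could more heme give less signal? Incoming heme promotes expression of the native oxygenase HemO, which makes biliverdin IX beta and delta, whereas the usual fluorescent proteins bind IX alpha. The wild type might therefore divert more heme from the reporter. Released iron also represses uptake through Fur, while an iron-starved mutant might upregulate remaining routes or concentrate fluorophore by growing slowly. Those responses could reverse the ratio, and reporter saturation could flatten it. Nothing stated excludes this, and five replicates would only make a biased ratio more precise.

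Other worries seem smaller. An unmarked deletion makes polarity unlikely, gentamicin limits plasmid loss, and any succinate effect on induction should be shared. Controls without heme would reveal baseline differences, but even a dose series couldn't separate declining intracellular heme from declining reporter response. Since the ratio sets a sign in the model, I need an independent heme measurement.

I would therefore grow both strains with reporter or empty vector, each with 5 µM heme or vehicle, all with identical arabinose and gentamicin, in your five replicates. I'd sample just before addition and hourly, recording OD and background-subtracted fluorescence, and measuring heme per unit protein in pellets by LC-MS. The model would take its ratios from directly measured heme in the heme-fed empty-vector cultures, with vehicle cultures giving the baseline. Reporter cultures would show whether fluorescence follows those ratios and whether the reporter depletes heme.

I expect less heme in the mutant early, with modest confidence, since heme could accumulate in its periplasm, and I wouldn't predict the later sign. I'm confident that fluorescence alone can't establish it. My two precautions are to wash pellets with albumin, checking surface carryover against an ice-cold addition, and to model the measurement as total cell-associated heme rather than free cytoplasmic heme.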